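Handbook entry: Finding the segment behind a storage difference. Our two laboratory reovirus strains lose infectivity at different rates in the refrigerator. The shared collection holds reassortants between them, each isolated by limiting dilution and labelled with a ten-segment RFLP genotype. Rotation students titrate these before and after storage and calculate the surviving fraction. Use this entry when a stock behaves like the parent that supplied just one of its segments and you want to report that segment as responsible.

Steps 1 and 4 matter most.

1. Sequence all ten segments of the assayed passage and both parental stocks. Examine the traces for both alleles at several distinguishing sites, because dilution can seed multiple particles and digests can miss even sizeable minorities.
2. Genotype known parental blends for each segment, because a clean result only excludes what you can detect. Sanger sequencing usually needs a minority of roughly 15–25%.
3. Calculate f = (observed − low)/(high − low), using unlogged parental surviving fractions and the observation's lower confidence bound. This is the hidden share that would mimic your result. Dismiss mixture only if it clearly exceeds your detection limit.
4. Plaque-purify again, then genotype and assay several subclones, because disagreement exposes a mixed stock.
5. List mutations relative to the parents, and test reciprocal and independently derived reassortants, because sibling subclones share their founder's changes. Even separate crosses can inherit a variant from a parental stock.
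6. Name the segment once survival consistently follows it in verified clones. Until then, record it as implicated, with mixture and mutations unexcluded.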